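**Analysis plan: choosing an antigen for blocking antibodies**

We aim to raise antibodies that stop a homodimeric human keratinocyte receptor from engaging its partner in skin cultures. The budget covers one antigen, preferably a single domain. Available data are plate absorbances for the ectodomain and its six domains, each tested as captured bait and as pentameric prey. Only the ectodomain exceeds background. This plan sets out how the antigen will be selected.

The usual approach would send only plate hits to surface plasmon resonance (SPR) and, finding none, select a multi-domain antigen. That could discard the best candidate, because an isolated domain of a homodimer can fail in both plate orientations while binding with near-intact affinity on a chip.

Antigen choice will therefore wait for SPR on all six domains. Biotinylated domains and ectodomain will be captured at molar equivalence to about 150 response units of tag-only reference. Monomeric partner, gel-filtered just beforehand, will span 0.1 to 10 times the intact KD. Reference-subtracted plateaus will be fitted to R = Rmax × C / (KD + C), where C is partner concentration.

We will select a domain if independent preparations bind specifically and saturably with affinity close to the ectodomain's, regardless of absorbance. We will not infer that dimerisation is unnecessary.

Support for this recovery is limited to one receptor. If all domains stay negative at higher density, we will assess folding and oligomeric state, then evaluate adjacent pairs and forced dimers as antigens.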